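When you make endothelial cells from human pluripotent stem cells by inducing ETV2, the base medium strongly affects purity. You might expect forced ETV2 to work in most media and choose a rich one to keep cells healthy. Yet three days of induction gives over 90% CD31+CD144+ cells in plain DMEM/F12, about 80% in mTeSR and only about 30% in LaSR, which is based on Advanced DMEM/F12. Results differ between labs, so check this in your own line.

One reason to use plain medium is that adding insulin alone to DMEM/F12 lowers purity. How much of the gap between media insulin explains isn't established, since they differ in many components and mTeSR does fairly well despite containing it.

For high purity without sorting, seed 100,000–300,000 cells/cm² on Matrigel so that the monolayer is nearly confluent the next day. Then induce for three days in DMEM/F12 with only 1 µg/mL doxycycline added. This combination gives over 95% purity.

Cell numbers fall during induction. Accept the loss, and recover numbers by replating on collagen IV on day 3 in hECSR, which is human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. By day 5, hECSR gives more cells than EGM2 and higher purity, about 99% against 95%. Growth slows after about three doublings. Expect roughly 20 endothelial cells per starting stem cell by day 15.

Whether plain medium converts more cells or starves out unconverted ones isn't established. You gain purity either way, but if total yield matters most, the usual rich medium followed by sorting remains reasonable and might give more endothelial cells.

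The medium ranking holds in clonal IMR90-4 cells that carry about 50 copies of inducible ETV2 and are induced directly from pluripotency. The full protocol also gives high purity in clonal H9 cells with about 30 copies. The advantage isn't established for low-copy or pooled lines, single-site integration, ETV2 mRNA or induction after a mesoderm step.

Before committing, induce your line at one near-confluent density in plain DMEM/F12, DMEM/F12 plus insulin and your usual medium. On day 3, measure both the percentage of CD31+CD144+ cells and their number per input cell. Leave insulin out if adding it lowers purity. Switch to plain DMEM/F12 if it improves purity at a yield you can accept, and otherwise keep your usual medium.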